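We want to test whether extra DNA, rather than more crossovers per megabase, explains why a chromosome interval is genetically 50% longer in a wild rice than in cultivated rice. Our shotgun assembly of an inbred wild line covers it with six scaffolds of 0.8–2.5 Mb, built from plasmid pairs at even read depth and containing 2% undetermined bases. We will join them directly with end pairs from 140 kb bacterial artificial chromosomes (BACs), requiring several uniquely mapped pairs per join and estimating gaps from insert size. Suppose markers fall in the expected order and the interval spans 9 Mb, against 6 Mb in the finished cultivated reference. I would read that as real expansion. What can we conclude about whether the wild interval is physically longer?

The extra 3 Mb has to be either real DNA or something the assembly added, so let's see how much each step could add. The BAC pairs order the scaffolds, but they also contribute length through the estimated gaps. Six scaffolds need five joins, and each is bridged directly by inserts of about 140 kb, so those gaps total roughly 0.7 Mb at most. The plasmid pairs also contribute estimated length, but 2% undetermined bases comes to under 0.2 Mb. Shrink every gap to nothing and you still have about 8.1 Mb of called sequence against 6 Mb.

Could some of that be counted twice? Separately assembled haplotypes would do it, but the line is inbred, and duplicating 2 Mb would leave long stretches at half depth, whereas your depth is even. Overlapping scaffold ends could hardly hide megabases while unique pairs bridge them at plausible spacing. Collapsed repeats would make the wild interval look too short, which works against your result.

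What about a piece belonging elsewhere in the genome? It would have to sit between correctly ordered markers, with false connections at both ends. A chimeric BAC can supply one false link, but several uniquely mapped pairs won't agree on it by chance. Within scaffolds, you would need megabases of foreign sequence stitched in and back out with plasmid support and no disturbed markers, which is remote. And the cultivated reference is finished, so missing sequence there is no credible explanation either.

That leaves the link to recombination. Nine over six matches the 1.5-fold genetic difference, so average crossovers per megabase would be about equal, although that doesn't say where the crossovers fall or which lineage gained or lost DNA.

I'd go ahead as planned. With that result, you can conclude that the wild interval really is longer, by about 2 to 3 Mb.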